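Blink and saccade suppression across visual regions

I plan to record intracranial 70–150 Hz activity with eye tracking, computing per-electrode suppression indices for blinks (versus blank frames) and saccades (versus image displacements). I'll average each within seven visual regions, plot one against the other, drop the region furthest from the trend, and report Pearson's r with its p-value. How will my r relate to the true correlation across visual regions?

With seven points, Pearson's r is already very unstable, and one region can move it substantially. Does dropping one matter, then? It would be defensible for an independent reason fixed in advance, such as too few electrodes. Here the criterion is disagreement with the very trend being tested. Even with pure scatter, the worst of seven points often carries around 40–50% of the squared residual error, so removing it usually tightens the fit appreciably.

The standard p-value assumes that the remaining six points were not chosen for their fit, so unrelated indices will reach significance well over 5% of the time. Report all seven regions with a confidence interval, and show every leave-one-out result as a sensitivity check. If you keep the exclusion, use a permutation test that repeats it in every shuffle.

As planned, your r will tend to overstate the strength of the true correlation, especially if that is weak, and your p-value will be too small.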